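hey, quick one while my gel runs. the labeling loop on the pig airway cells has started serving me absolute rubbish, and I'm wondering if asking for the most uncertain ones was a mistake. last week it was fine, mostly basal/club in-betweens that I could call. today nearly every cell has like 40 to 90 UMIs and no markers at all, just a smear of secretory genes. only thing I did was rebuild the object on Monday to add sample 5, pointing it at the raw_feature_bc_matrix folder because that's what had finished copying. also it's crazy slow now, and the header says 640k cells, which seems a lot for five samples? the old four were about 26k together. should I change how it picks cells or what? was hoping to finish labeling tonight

Leave the picking alone, it's the raw folder. That includes empty droplets, hence the 640k "cells" and the slowdown. They hold only ambient secretory RNA, so the model is unsure and keeps serving them.

- Export your labels with sample IDs and barcodes.
- Rebuild using filtered_feature_bc_matrix for all five samples, with your usual QC. Expect roughly 30k to 35k cells.
- If the filtered folder still isn't available, cut sample 5 at its barcode rank knee (try 500 to 1,000 UMIs) for tonight, and swap it later.
- Restore your labels, dropping any given to empties since Monday, and check that barcode suffixes still match.
- Redo normalization, variable genes and PCA, then retrain.

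Once it's clean, stick with the most uncertain cells and skip any stray junk, since backing off to around the 75th percentile can train worse than random picking. You should get your basal/club in-betweens back, so finishing tonight looks realistic.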